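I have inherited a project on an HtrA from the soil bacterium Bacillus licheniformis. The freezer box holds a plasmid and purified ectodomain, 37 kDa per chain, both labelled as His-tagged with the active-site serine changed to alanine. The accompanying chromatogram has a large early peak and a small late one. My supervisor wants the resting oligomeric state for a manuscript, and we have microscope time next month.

My first impulse is to put the early peak on grids. But everything in this box is mutant, and that substitution can make an otherwise monomeric HtrA purify largely as a hexamer. I could get an excellent map of something the resting wild type never forms. The evidence for this is limited, so I need to check my own enzyme.

Could I just refold the stock to shed host peptides? The alanine would still be there, and it may affect the protein well beyond the active site. Getting wild type is the essential job.

1. I will revert the codon, leaving the tag and boundaries alone so that only one residue differs.
2. I will purify both natively, by nickel affinity and size exclusion, saving every peak. Self-digestion may be negligible, so I will look before designing around it.
3. I need a full-length wild-type band on SDS-PAGE and cleavage of β-casein at 37°C, with each protein at 10 µM.
4. Both constructs will go over a calibrated column at 10, 50 and 200 µM, to reveal self-association. I will also cover pH 6 to 9, in case acid separates the subunits.
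5. I will divide each apparent mass by 37 kDa. Slightly above one suits a flexible monomer, and I have no reason to insist on a trimer from a Gram-positive ectodomain. Unclear ratios will go to light scattering.
6. I will reinject the separated peaks, since slow exchange could make their proportions depend on handling.
7. The manuscript will give the state of intact, active, substrate-free wild type. Anything unique to the variant gets called mutant-associated, to be explored by peptide mass spectrometry, refolding and adding substrate back.

If I cannot obtain intact wild type, the assignment stays provisional. The microscope would largely miss monomers, so I will save it for the architecture of larger species, which might still matter at the membrane or with substrate.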